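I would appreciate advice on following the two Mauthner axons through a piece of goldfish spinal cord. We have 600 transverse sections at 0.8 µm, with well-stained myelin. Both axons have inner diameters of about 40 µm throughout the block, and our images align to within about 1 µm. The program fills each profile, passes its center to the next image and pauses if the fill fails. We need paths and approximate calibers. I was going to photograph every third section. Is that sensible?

Taking every third section is the usual economy, and its weakness is that it can create extra corrections when axons are under about 4 µm across inside. In such small profiles, slight wandering or misalignment can put the transferred seed outside the interior, and failures per step rise faster than the number of steps falls.

Your axons are about 40 µm across. A central seed has around 20 µm of room, while alignment error is about 1 µm and each step advances only 2.4 µm. The small target that causes the trouble is absent, so go ahead with your 200 images.

1. Photograph every third section, recording section numbers so that distances along the cord stay correct. Include enough surrounding tissue for alignment.
2. Use a magnification that shows the sheath clearly and gives at least about ten pixels across each interior, which will be easy here.
3. Align the series and keep it in grayscale. Converting to black and white can break the myelin outline and let a fill escape.
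4. Put a seed near the middle of each axon and propagate it through the stack. If a fold or tear stops the program, reseed or outline that profile by hand.
5. Build each path from the profile centers, using 2.4 µm between images. Obtain calibers from the inner areas with d = 2√(area/π).
6. Inspect both paths for jumps, and plot area changes as percentages of each axon's mean. Open the image wherever a value changes abruptly, and confirm that the fill lies within the correct sheath, since some errors never trigger a pause.

If you want a correction budget, multiply two axons by 200 images by the stop rate you see in the opening stretch. There is no reason to photograph the other 400 sections for this question.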